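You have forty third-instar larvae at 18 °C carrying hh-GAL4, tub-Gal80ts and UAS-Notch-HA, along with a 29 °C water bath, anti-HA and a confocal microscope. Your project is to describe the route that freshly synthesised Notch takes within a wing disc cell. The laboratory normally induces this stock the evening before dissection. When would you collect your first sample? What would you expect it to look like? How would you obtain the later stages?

**When should you collect?** Dissect after two hours in the bath. Tagged protein can be detectable that soon, and waiting overnight blurs the order of events.

**What should you see?** Expect isolated positive posterior cells among unstained neighbours, with Notch in endoplasmic reticulum puncta around their nuclei. Focus through the whole cell at high magnification and verify with Calnexin. Lengthen the induction if no cells appear.

**How do you continue?** Put the remaining larvae back at 18 °C and fix after one, two and four hours. The scattered labelling gives you a single-cell pulse-chase.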